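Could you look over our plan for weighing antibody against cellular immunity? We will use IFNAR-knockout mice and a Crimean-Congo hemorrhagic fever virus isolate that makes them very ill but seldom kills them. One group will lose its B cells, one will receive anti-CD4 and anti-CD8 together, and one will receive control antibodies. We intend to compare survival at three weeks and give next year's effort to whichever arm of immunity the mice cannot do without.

A survival curve after depletion arises from the virus acting on an animal with whatever immunity remains, so removing more cells need not kill more mice. With at least one usually survivable isolate, most IFNAR-knockout mice die after losing either CD4 or CD8 T cells, yet they survive better after losing both. Your combined group could be statistically indistinguishable from controls, and you might credit antibody alone when each T-cell subset matters.

1. Add anti-CD4 alone and anti-CD8 alone from the outset. This is the most important change. Match them to the combined and isotype groups for sex, cohort and total antibody dose, and keep the B-cell arm with its control.
2. Give 200 µg of T-cell-depleting antibody intraperitoneally on days −2, +3, +10 and +17 relative to infection. Reserve mice to confirm selective depletion in liver on day 8.
3. Record survival, weigh daily and measure liver and spleen viral RNA around day 21. In that infection, double depletion deepens and lengthens weight loss and leaves more late RNA, although day 8 RNA shows no clear difference. Late samples represent only survivors and do not prove that infectious virus remains.
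4. Labs get different results, so see which pattern you have. If a single depletion is deadlier than the pair, repeat the experiment and compare each subset with isotype. If the pair is as bad or worse, use the single groups to ask whether one subset dominates or each covers for the other.
5. Follow up an effect confined to weight or clearance as a role in recovery. Set T cells aside only if confidence intervals exclude worthwhile effects on all three outcomes.

CD4 cells also help B cells, so deaths after CD4 depletion would not by themselves separate cellular from antibody protection. Add the two groups, and choose next year's focus after seeing all three outcomes.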